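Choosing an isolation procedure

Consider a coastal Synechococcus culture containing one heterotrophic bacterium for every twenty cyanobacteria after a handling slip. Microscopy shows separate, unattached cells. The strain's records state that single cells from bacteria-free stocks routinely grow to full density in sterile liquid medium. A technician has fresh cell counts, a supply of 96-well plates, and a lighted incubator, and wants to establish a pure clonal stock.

Declaring every colored well a pure clone would overlook wells that received several cells or a contaminant. Ordinary liquid dilution, properly checked, is nevertheless right here. Drying cells onto a filter over helper agar is useful when isolated cyanobacteria need bacterial support, but this strain grows alone. Dispense an average of 0.1 cyanobacteria per well. About 10% of wells should grow, and about 95% of those should have one founder. Keep lines that leave marine broth clear for three days and show no SYBR-stained cells lacking chlorophyll, then check again after scale-up.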